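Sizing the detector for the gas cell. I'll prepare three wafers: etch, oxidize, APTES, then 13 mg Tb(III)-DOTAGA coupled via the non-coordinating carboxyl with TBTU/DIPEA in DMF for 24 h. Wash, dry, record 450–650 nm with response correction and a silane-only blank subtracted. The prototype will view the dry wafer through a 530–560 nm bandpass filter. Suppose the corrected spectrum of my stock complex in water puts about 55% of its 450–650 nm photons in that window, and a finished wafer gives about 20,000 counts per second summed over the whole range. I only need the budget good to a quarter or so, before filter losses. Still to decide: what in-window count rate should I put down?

We are carrying a spectral fraction from solution to a dry surface, so let's see which steps could change it. Overall brightness is already included in our 20,000 counts per second. Our window holds the terbium band near 545 nm, while most of the rest falls near 490, 585 and 620 nm.

First we take the coupling, washing and drying. TBTU and DIPEA turn the spare carboxyl into an amide, leaving the chelating cage intact. DMF, residual amines or silanols might replace the bound water, and drying may reduce quenching. But all four bands come from the same excited level, so quenching scales them together. Coordination changes can alter their relative strengths modestly, but our 55% would have to fall to roughly 41–44% or rise to about 70% to break the budget. That is unlikely for terbium in the same cage.

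Next we take the etched, oxidized wafer. Silicon can quench nearby emitters, again affecting all bands together. Reflection can also reweight colours, but with a thin oxide that variation is gradual, and our window lies near the middle of the emission, so gains and losses on either side partly cancel.

Finally, APTES can fluoresce, which our blank accounts for, while benzotriazole or DMF residues would be absent from that blank. A flat background puts 15% of its photons in our window, so it would have to supply about a third of the corrected total to cost us a quarter. That is unlikely from washed residues absorbing and emitting mainly at shorter wavelengths, and it would be obvious as a broad hump beneath the narrow lines we are already recording.

We should put down 0.55 × 20,000, or about 11,000 counts per second before filter losses, with a working range of roughly 8,000–14,000 under the same excitation and collection conditions.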